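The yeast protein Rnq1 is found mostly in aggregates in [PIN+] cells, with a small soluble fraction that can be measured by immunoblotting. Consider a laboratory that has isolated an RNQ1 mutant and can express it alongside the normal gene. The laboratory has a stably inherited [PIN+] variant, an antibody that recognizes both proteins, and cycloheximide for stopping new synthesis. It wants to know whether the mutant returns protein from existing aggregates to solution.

Looking for a rise in soluble Rnq1 can miss real disassembly. Aggregates continue capturing monomer after translation stops, and where capture outpaces release, the soluble pool falls. Enhanced release may then appear only as the loss of that fall. The mutant must be judged against the wild-type change.

1. Prepare strains carrying the same variant, with two wild-type copies or one wild-type and one mutant copy, at matched total expression.
2. Run a wild-type pilot to measure any decline and choose the timing, starting near 100 minutes.
3. Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104, and sample again at the chosen time.
4. Measure soluble protein by gel entry after incubation in 2% SDS at 53°C, checking that Rnq1 polymers withstand this, and total protein after boiling. If you centrifuge instead, confirm that the supernatant signal is monomeric, because aggregates shrink during the chase.
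5. Calculate R = soluble after / soluble before for each culture.
6. Check on semi-denaturing agarose gels that polymers shrink with cycloheximide and are larger with guanidine.

Infer enhanced resolubilization when two differences are statistically supported. The mutant's R must exceed the wild-type R, and guanidine must lower the mutant's R, restoring the decline. A mutant R near 1 can thus be positive. The restored decline shows that the soluble protein can still be captured, which argues against simple failure to incorporate. Wild type with guanidine gauges the inhibitor's general effect.

Do not require curing as confirmation, and try a higher mutant-to-wild-type ratio before accepting a negative result. The inference is indirect and establishes neither a release rate nor net clearance. Support comes from one Sup35 mutant and a kinetic model, so Rnq1 needs its own baseline and Hsp104 control for each variant.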